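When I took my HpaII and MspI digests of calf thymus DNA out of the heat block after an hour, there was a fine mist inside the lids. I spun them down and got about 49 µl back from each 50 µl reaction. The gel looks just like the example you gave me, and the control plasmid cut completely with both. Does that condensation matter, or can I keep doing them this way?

You can keep doing them this way. The mist is just water condensing on lids that are cooler than the block. Recovering 49 of 50 µl is within ordinary pipetting error, and even a real 2% loss wouldn't affect either enzyme, as your gel and fully cut controls bear out. Just carry on giving the tubes a quick spin before opening them.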